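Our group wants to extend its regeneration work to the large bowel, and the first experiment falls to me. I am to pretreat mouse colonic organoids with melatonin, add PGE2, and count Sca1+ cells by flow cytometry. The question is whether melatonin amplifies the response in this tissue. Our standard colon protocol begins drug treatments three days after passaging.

A single late treatment would leave me unable to interpret a negative. In mouse small intestinal organoids, 500 µM melatonin amplifies Sca1 induction when given on Day 1 and fails to on Day 3, although PGE2 alone is active at both ages. That pattern is established for small intestine. Colon could keep a different schedule, so I will measure both ages.

I will divide one passage between Day 1 and Day 3 pretreatment and hold exposure times equal. Each age needs its own vehicle, 500 µM melatonin, 500 nM PGE2 and combination wells, in three independent cultures. Small intestinal organoids pretreated on Day 1, with their own controls, will show whether my assay can detect enhancement.

Amplification means that the combination's gain over vehicle exceeds both individual gains summed. I will continue with whichever age shows it, or either if both do. If the small intestinal reference also fails, I will troubleshoot. If only the reference works, I will record colon as negative at this dose and these two ages.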